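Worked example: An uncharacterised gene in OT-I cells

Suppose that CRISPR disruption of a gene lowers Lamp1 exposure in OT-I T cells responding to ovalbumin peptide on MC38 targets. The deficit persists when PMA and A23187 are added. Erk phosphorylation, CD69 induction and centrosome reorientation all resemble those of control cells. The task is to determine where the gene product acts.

These observations seem to leave only the granule machinery, but cells lacking talin behave the same way. They signal and polarise while failing to grip their targets, and the drugs cannot replace that grip.

To separate the possibilities, compare untreated cells with cells given targets, drugs (10 ng/mL PMA and 1 µM A23187), or both for 90 minutes. Then calculate:

Target-dependent Lamp1 = Lamp1 with drugs and targets − Lamp1 with drugs alone.

A selective fall in this quantity suggests defective contact. Impaired release with drugs alone suggests defective secretion, provided the control response is clearly measurable.

Next, use two-colour flow cytometry to find what fraction of all T cells form conjugates, since micrographs of successful pairs conceal attachment failures. Where contact is suspect, assess binding on ICAM-1 and force transmission with DNA tension probes. Turn to docking and fusion when these functions are sound.

Results vary among laboratories, so test whether LFA-1 blockade removes the target-dependent signal in your controls. Confirm ICAM-1 expression too, because targets without it may engage other integrins.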